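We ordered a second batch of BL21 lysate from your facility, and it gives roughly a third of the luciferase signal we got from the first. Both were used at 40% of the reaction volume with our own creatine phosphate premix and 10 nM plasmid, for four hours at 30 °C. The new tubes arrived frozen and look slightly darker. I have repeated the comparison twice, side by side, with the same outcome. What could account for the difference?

My best bet is that the new batch has a different magnesium optimum, although it could simply be less active. Your side-by-side repeats point to the lysate, and slightly darker colour alone doesn't mean it has spoiled.

1. The salt optimum may have shifted, and a few mM of magnesium can cost this much signal. Test up to 4 mM either side of your usual level in 2 mM steps, then potassium at 40 mM either side.
2. The lysate may be more concentrated, which would fit the colour and could make 40% inhibitory. Compare both batches by Bradford and try 25, 33 and 40%. Well above the usual 10 to 20 mg/mL of lysate protein in the reaction, you may need more NTPs than your premix supplies, but diluting to match the old batch is the simpler fix.
3. The preparation may be weaker because of harvest timing, heating during lysis or a thaw in transit. Suspect this if neither titration helps. If you use a T7 promoter, try adding T7 polymerase, as its level can vary between batches.
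4. The darker lysate may be interfering with the readout. Add equal amounts of finished luciferase reaction to each lysate and read immediately. If the signals differ, dilute samples at least tenfold before assaying.

I'd run the first two together as one grid, with the old batch as the reference. If the best condition still falls well short, send us both lot numbers and your results and ask for a replacement, keeping a frozen tube of each for comparison.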